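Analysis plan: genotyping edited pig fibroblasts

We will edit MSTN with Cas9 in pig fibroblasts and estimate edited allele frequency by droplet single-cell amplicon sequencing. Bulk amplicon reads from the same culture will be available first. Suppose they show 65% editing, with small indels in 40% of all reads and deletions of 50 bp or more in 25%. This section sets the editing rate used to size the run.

Sizing from 65% could yield too few edited calls. In primary human T cells, at one PDCD1 site with many long deletions, Tapestri reports substantially less editing than bulk, and deletions beyond roughly 40 bp are scarcer. Whether this extends to pig fibroblasts is not established, so we will first assay one culture both ways and compare indel-length histograms, normalized to all alleles. Meanwhile, the small-indel fraction, 40%, will be our uncalibrated estimate. Matching histograms will restore the bulk figure. A deficit restricted to long deletions and exceeding replicate scatter will commit us to the pilot's single-cell rate.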